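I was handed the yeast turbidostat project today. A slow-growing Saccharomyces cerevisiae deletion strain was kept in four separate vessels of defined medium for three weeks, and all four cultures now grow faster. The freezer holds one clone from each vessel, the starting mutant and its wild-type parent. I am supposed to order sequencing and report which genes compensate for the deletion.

I should run at least two independent wild-type cultures through the same three weeks and sequence a clone from each alongside everything in the freezer. A turbidostat rewards faster growth in any strain, so even a gene hit in all four mutants could reflect adaptation to the vessel. Frozen wild type cannot show me that. I will subtract parental variants, flag genes hit in both backgrounds as probable adaptations, and group the rest by pathway, since suppressors may scatter across related genes. Whatever converges remains a candidate until I rebuild it.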